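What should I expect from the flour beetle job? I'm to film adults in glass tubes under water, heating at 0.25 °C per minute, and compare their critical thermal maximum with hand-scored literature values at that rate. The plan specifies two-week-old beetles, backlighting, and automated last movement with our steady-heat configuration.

My first guess is lower values, since cameras miss small movements. But this configuration separates signal from noise in a different assay. Where noise is greater, false events can outlast real ones, and a last-event score needs only one to run late.

Fly tracking can go both ways: early at steady heat, yet high on a ramp with the same threshold, probably from artifacts after coma. Beetles on our rig may differ, so I only suspect an overestimate. Drifting debris eight minutes after the last twitch would add 2 °C, and I might wrongly declare our stock unusually hardy.

I need the sign of the error from the ramp itself. I'll heat dead beetles over the full range, looking for rising noise, and reset the threshold accordingly. Then I'll score a subset of live beetles by eye. If the software runs late, automated minus manual values should be positive. The literature comparison waits until I have those differences.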